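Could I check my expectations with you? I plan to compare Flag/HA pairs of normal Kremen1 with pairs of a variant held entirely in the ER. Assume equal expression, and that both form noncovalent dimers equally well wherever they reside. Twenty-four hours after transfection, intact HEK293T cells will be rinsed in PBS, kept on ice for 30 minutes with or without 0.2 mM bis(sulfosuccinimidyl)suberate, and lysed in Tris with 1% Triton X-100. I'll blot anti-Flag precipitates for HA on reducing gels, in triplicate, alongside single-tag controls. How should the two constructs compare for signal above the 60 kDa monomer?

Bis(sulfosuccinimidyl)suberate joins nearby primary amines, and its charged sulfonate groups keep it from crossing intact membranes. Its amide links survive SDS and reducing agent, whereas noncovalent dimers fall apart. So a dimer should run high only if it was exposed at the surface.

Could enough reagent get inside to join proteins indiscriminately? It would have to cross both the plasma membrane and the ER membrane to reach the variant's luminal domain, and ice largely stops endocytosis. A few damaged cells might contribute a trace. Lysis opens everything, but Tris is then in large excess over 0.2 mM reagent and quenches what remains. I wouldn't expect meaningful internal crosslinking.

Normal Kremen1 should therefore give a crosslinker-dependent HA band at roughly 120 kDa, perhaps with some larger material, while the ER variant gives little or none. Without crosslinker, both should run as monomers. Both can still yield 60 kDa HA signal if their dimers survive Triton, and single-tag controls should be blank. The difference reflects surface access, even with equal dimerization.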